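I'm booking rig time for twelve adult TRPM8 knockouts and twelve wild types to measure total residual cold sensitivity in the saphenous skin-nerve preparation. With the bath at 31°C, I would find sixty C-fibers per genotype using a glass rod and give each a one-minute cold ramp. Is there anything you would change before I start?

Rod-first sampling can understate what remains, missing mechanosensitive knockout fibers that fire roughly triple the usual cold spikes. Your 31°C bath could mask them, or they could simply be uncommon.

Warm the bath to 33–35°C and search the same knockout filaments twice, by rod and with ice held just clear of the corium. Retest strong, adapting units from 34°C and 30°C in counterbalanced order. If ice uncovers additional fibers, try both searches at 33–35°C in both genotypes, reporting ice finds separately and taking prevalence from the rod sample alone.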